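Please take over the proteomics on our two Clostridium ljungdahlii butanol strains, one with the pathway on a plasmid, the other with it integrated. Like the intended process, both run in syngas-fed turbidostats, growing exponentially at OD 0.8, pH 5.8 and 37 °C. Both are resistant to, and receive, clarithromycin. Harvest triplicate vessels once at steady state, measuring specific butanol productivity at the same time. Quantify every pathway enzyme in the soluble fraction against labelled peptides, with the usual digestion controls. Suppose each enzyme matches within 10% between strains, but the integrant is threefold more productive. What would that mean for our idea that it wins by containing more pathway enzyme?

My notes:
Matching numbers would count against our idea only if a real excess of enzyme couldn't hide behind them. Inclusion bodies are the familiar way that happens, with a plasmid strain making plenty of protein but little in usable form. We're measuring the soluble fraction, though, so that material is already excluded. Labelled peptides and digestion controls, applied to identical sequences in the same host, leave little room for a threefold error that happens to level every enzyme.

Timing could mislead me in batch culture, where butanol accumulated earlier gets compared with enzyme present at harvest. Here both strains are in steady exponential growth at the same density, pH and temperature, and specific productivity is measured with the sample. One harvest from triplicate vessels represents that state, and it is the state the process will use.

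What about a mixed plasmid population, with some cells loaded and others empty, averaging out to the integrant's level? Clarithromycin should hold down cells that lose the plasmid's marker, and the usual resistance works by modifying the cell's own ribosomes, so it doesn't shelter neighbours. Cells that stop growing wash out. Copy number will still vary, but explaining threefold this way needs most of the enzyme crowded into a minority of cells that can't use it. That's a stretch under continuous selection, and it still wouldn't mean the integrant culture contains more. Both strains get the drug, so exposure isn't a difference either.

Nor can the leftover 10% plausibly do it. Flux generally rises at most about in proportion to enzyme, and every step is covered, so no unmeasured pathway member is left to be the bottleneck.

I would take the result at face value and drop the idea, with considerable confidence. The integrant would be getting about three times the flux from the same amount of soluble enzyme. Reductant supply, acetyl-CoA availability or activity per molecule could explain that, and these data wouldn't choose among them. The proteomics goes ahead as written.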